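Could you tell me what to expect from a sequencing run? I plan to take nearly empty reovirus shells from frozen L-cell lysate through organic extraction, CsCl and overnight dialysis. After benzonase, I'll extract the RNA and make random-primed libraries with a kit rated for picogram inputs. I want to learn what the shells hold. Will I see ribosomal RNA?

Low yield is the usual fear, but your kit is built for that. I'd look harder at treating everything recovered with a container as its contents. Outside material that withstands the cleanup gets scored as internal. Algae grown with selenite, for instance, keep some on their surfaces through saline washes, and it is then reported as intracellular.

Your digestion is like that wash, and your shells hold so little that leftovers can dominate. So yes, expect rRNA, which will tempt you to announce trapped ribosomes.

Cellular RNA comes through extraction, banding and benzonase even without capsids. Process an equal number of mock-treated cells alongside, ideally in three independent preparations. Align the tubes, collect the light band's position even if it looks clear, and treat both fractions identically. Consider a transcript possible cargo only if it is significantly enriched over that mock, with eightfold a sensible starting threshold.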